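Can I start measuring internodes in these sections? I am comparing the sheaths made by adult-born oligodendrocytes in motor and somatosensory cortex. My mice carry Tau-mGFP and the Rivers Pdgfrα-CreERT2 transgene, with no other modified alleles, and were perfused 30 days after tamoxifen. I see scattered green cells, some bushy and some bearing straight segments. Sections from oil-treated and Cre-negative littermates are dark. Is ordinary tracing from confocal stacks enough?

Yes, ordinary tracing will do. Tau-mGFP becomes a concern when the driver is the highly efficient Kang Pdgfrα-CreER line. On limited evidence, that pairing can label so much of the CNS that single cells cannot be picked out, even with minimal dosing. You have the separate Rivers line, and your scattered cells and dark controls are what a usable cross looks like.

Stain for GFP and PDGFRα, then sort the cells. Those positive for PDGFRα are progenitors, which this cross normally labels. Those with neither PDGFRα nor internodes are premyelinating, and those with internodes are myelinating. Expect the last group to be a minority in motor cortex, around a fifth of labeled cells at this stage, so image plenty of fields.

Sample both regions by the same rule, trace only internodes whose two ends lie within the stack, and average by region within each mouse. Then make a paired comparison across mice. You are deleting no gene, so partial recombination has no knockout effect to dilute, and you need no second driver.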